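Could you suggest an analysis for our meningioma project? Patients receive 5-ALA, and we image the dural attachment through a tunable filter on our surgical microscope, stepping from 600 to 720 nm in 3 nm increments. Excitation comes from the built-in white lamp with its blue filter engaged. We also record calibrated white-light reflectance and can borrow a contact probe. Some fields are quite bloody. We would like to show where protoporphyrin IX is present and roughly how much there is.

The choice that matters most is allowing your baseline to tilt either way. Lamp light escaping the blue filter grows with wavelength and can dominate the falling autofluorescence. A baseline restricted to decline transfers that light into the residuals and fitted amplitudes.

1. Model every spectrum with nonnegative protoporphyrin IX and photoproduct components plus an unconstrained line, b₀ + b₁(λ − 660)/60. Confirm that porphyrin-free phantoms leave patternless residuals.
2. Multiply (AᵀA)⁻¹, where A is your design matrix, by each pixel's residual variance. The square root of the protoporphyrin diagonal entry, times the 99.99% t value, gives the half-width h. Display amplitude a with opacity max(0, 1 − h/a), leaving zero amplitudes transparent. A fixed cutoff would ignore how much blood worsens sensitivity.
3. For amounts, divide by Rx·Rm^p, using reflectances at 465–485 and 625–645 nm respectively. Calibrate p, correction limits and scale in phantoms of varied absorption and scattering. Be wary below about 1% blood.
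4. Check against your probe and against dilutions with matched blanks, requiring contrast-to-noise above three.

Evidence for this approach is limited, and identifying tumour still requires histology.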